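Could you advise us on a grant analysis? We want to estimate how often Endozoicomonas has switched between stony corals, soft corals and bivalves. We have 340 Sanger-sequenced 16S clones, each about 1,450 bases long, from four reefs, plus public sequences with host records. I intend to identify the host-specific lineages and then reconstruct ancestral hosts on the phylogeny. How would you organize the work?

Start with gene copies, because one Endozoicomonas genome can hold divergent 16S versions that mimic separate lineages and add false switches. Find recurring positions that distinguish copies within complete genomes, and use them to type both your clones and the public sequences. Analyze each type alone, expecting roughly a third outside the main one.

Next, take the strict consensus of parsimony, likelihood and Bayesian trees, since about two-thirds of splits may conflict. Call only surviving clades host-specific. If the backbone collapses, report that the number of switches remains unresolved.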